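A neuroscientist would naturally assume that the lectin IB4 stains all microglia, the brain's immune cells. In mixed rat cultures it lights up round ones, while branched ones can sink into the background, so totals come out low. Any marker that favours one form can make the others seem absent.

Exercise.

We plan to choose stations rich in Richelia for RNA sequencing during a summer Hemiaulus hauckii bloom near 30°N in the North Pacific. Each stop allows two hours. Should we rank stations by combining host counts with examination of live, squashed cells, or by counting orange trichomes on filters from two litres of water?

Solution. The filter count relies on one appearance, so it will omit symbionts that have another. Orange fluorescence corresponds to the lectin, and red-fluorescing Richelia to the branched cells. In these blooms red symbionts can vanish on filters, among red chloroplasts, although almost all hosts contain them. The richest station could rank last.

Take the first option. Microglia can be recovered with a broader stain, but here the preparation must change too. Count live, gently netted hosts on glass, crush them slightly and separate the contents. Through optics that transmit red, identify trichomes of either colour by their terminal heterocysts. Rank stations by heterocysts per host examined, multiplied by hosts per litre from filtered bottle samples.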